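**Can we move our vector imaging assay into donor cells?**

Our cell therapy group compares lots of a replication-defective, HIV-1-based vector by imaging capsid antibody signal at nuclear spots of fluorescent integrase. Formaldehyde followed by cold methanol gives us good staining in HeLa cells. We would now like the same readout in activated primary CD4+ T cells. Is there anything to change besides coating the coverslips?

**Best answer:** Yes, add PF74. Host CPSF6 conceals nuclear capsids, and although methanol or PF74 alone overcomes this in HeLa, your cells need both. Otherwise, good lots could look capsid-poor.

Treat live cells with 15 µM for 2 hours, fix in formaldehyde, then use ice-cold methanol for 10 minutes. Shorten the pulse as far as staining allows, and revalidate for other targets, macrophages included.

Count nuclear spots against a DMSO control, as reports conflict on whether PF74 removes them. It can open and relocate capsids, so assess integrity, DNA exposure and speckle localization in untreated wells.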